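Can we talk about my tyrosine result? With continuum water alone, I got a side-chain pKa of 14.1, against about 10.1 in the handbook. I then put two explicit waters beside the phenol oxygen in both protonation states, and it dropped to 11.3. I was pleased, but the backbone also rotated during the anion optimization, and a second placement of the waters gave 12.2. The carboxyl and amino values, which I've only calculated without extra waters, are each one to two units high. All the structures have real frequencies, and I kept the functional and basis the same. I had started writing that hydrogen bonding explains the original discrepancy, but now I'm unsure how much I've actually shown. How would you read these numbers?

Hydrogen bonding is probably part of the explanation, since continuum models undersolvate phenoxide and both placements lowered the pKa, by 1.9 and 2.8 units. You have not yet separated it from the backbone rotation, though. Real frequencies establish only local minima, and your 0.9 unit spread is just 1.2 kcal/mol, easily a conformational difference.

I would make these checks, in order:

- Confirm the protonation states. The handbook's 10.1 mainly describes phenol ionization with a carboxylate and a neutral amine present.
- Remove the waters from the rotated anion and reoptimize. If it lies below your original anion, that gap estimates the conformational contribution, at 1.36 kcal/mol per unit. Then compare wet and dry results with matching backbones.
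- Sample around ten backbone and water arrangements per state, also trying three waters, and combine their free energies by Boltzmann weighting at each water count.
- Run phenol (pKa 10.0) identically. A similar drop without a backbone supports your explanation, and phenol gives you a reference if the absolute values never settle.

The high carboxyl and amino values suggest a shared offset too, so check your proton free energy and standard-state correction. If those are sound and you use IEF-PCM with UAKS cavities against computed water and hydronium, try D-PCM single points on all species, explicitly compensating for charge that leaks outside the cavity (G03Defaults and ICOMP=4 in Gaussian 09). That may reduce the offset, though the side chain will probably stay several units high without explicit waters.

For now, you could write: "Two explicit waters lowered the calculated pKa from 14.1 to between 11.3 and 12.2, consistent with a contribution from specific solvation, although conformational effects were not separated."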